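Peak-picking software is meant to separate metabolite signals from noise in mass spectra. On some instruments, its default intensity threshold retains each compound's strongest ion but removes faint related ions, without which annotation programs cannot infer the molecular mass.

Deletion filters in single-cell genomics can fail similarly. Requiring all reads from a chromosome to support a deletion rejects true events whenever alignment makes one read look normal. Each rule treats an imperfect example as a false one.

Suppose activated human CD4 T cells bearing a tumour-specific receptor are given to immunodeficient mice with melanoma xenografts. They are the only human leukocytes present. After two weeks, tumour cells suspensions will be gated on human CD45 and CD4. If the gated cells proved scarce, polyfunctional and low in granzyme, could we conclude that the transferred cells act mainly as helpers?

That conclusion rests on cases selected for conformity, and such selection exaggerates the expected pattern. CD4 is the filter here, and any donors lacking it are the faint ions or rejected deletions. In a mouse melanoma model, such donors are common, more cytotoxic and less polyfunctional. Human cells may differ, but their exclusion could produce this very result.

Regate live singlets on human CD45, which substitutes for a congenic marker, and then split by CD4. Measure the negative fraction without restimulation, and compare granzymes and cytokines between subsets. If that fraction is negligible, the profile stands. Otherwise, recalculate it across all donors.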